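# Check the first alignment before extracting reads from a tandem repeat

In a tandem repeat with nearly identical neighbors, the initial genome alignment can change variant calls even after the extracted reads are realigned to one repeat unit. Extracting directly from a provider's BAM can therefore cost substantial accuracy.

The cause is the alignment pipeline as a whole. Different software may divide reads differently between the repeat and its neighbors, but a different reference, option or filter could equally be responsible. Whenever reads are selected by mapped position, the first alignment is part of the method, because realignment cannot recover reads left out.

The loss is known for short-read exomes at LPA KIV-2, where a provider's Sentieon alignments feed a workflow developed on BWA. Remapping there can recover roughly 20 percentage points of F1, the combined measure of precision and recall. Its size shouldn't be assumed for other pipelines or less homologous repeats, and neither aligner is established as generally better.

## Procedure

The extraction details in steps 3 and 4 are specific to this locus.

1. Compare the BAM headers with your workflow's validated aligner, version, options and reference.
2. If they differ, remap all reads to the whole genome with the validated command, here BWA on hg19. This costs one full alignment per sample.
3. Count LPA reads carrying the workflow's signature motif for the repeat's B subtype. Set the threshold at the mean plus 2 standard deviations of counts in known noncarriers. The marker occasionally misclassifies samples and shouldn't be assumed to work outside European ancestry.
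4. Extract within the strict repeat boundaries, leaving out the flanking kringles. Keep the whole repeat for samples above the threshold, and omit the B unit's first exon for those below it. Both the narrow boundaries and the subtype choice improve accuracy, and remapping does not replace them.
5. Realign the extracted reads to one unit and call variants.

## Deciding for other repeats

In a small study of a similar repeat, simply remap. For a large cohort, where that is expensive, check first.

Process about eight samples per provider both ways, covering any known subtypes. Compare extracted reads, subtype assignments, calls and variant fractions. Agreement shows that the pipelines are consistent, while establishing accuracy requires independent data, such as repeat-specific amplicon sequencing.

Do not pool differently aligned batches unchecked. Repeat-specific amplicons avoid the issue by going straight to the repeat unit, but exome reads treated that way give many false calls at LPA.

Keep the provider's BAM if it was made with the validated pipeline or your subset agrees. Otherwise, remap before extracting.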